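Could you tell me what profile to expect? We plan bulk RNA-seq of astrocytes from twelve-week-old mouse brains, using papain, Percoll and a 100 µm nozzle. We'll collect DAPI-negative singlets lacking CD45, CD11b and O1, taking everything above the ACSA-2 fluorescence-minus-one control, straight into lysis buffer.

You're letting any amount of one label establish identity. Labels often reach beyond their advertised target, which then gets credit for whatever comes along. In cultures of blood-starved retina, for instance, support cells carrying a neuronal stain can be measured as regrowing axons.

Your extra material is the ACSA-2-intermediate population, so expect an astrocyte-enriched profile with neuronal and endothelial transcripts that look like astrocyte expression.

These events get through all your exclusions. Adult neurons survive dissociation poorly, but that is no protection, since fragments could still carry their RNA. Gate the high and intermediate populations separately, use their distinct forward and side scatter to place the boundary, and collect only the high one. That leaves both signals very low, which you can confirm with Snap25 and Pecam1.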